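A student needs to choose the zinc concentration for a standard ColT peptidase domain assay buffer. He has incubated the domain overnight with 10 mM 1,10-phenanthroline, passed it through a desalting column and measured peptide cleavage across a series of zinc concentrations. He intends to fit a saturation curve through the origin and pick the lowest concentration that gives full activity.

**What would a hasty fit get wrong?** It would mistake surviving activity for saturation at very little zinc. Phenanthroline leaves roughly half the activity, and zinc, calcium or both fail to restore the rest.

**How should he prepare the enzyme instead?** He should use 10 mM EDTA overnight, desalt, and titrate zinc with 10 mM calcium present, because recovery requires both.

**What curve should he expect?** It should climb a few-fold from a nonzero intercept, which he must fit. Reports are mixed, so he should check recovery against mock-treated enzyme given both metals.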